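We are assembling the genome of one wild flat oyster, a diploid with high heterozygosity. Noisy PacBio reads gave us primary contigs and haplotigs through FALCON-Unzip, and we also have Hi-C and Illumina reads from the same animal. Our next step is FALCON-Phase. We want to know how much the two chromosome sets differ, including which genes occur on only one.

The procedure follows from how a haplotig is made. It represents the second allele of a region, so its ends can hold insertions that the primary lacks. Such ends cannot align, and chaining cannot reach past the outermost match.

For a haplotig of length L aligned from s to e, default mincing keeps e − s bases. The total discarded is therefore

loss = Σ [s + (L − e)], summed over placed haplotigs.

This can reach tens of megabases and removes the very differences you want. Each term vanishes when s = 0 and e = L, which leads to these steps.

1. Run Merqury with the Illumina reads. Missing k-mers at half the homozygous depth represent missing heterozygous sequence. If they are plentiful, consider assembling their reads with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.
2. Run purge_dups with cutoffs from your depth histogram. Purge the haplotigs again, rename them after their primaries, and record length and completeness.
3. Make the essential change. Edit the script that converts alignments into placements so that every placed haplotig starts at zero and ends at its full length. The alignment still locates it on the primary.
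4. Rerun placement and mincing. Compare minced length with combined input, counting unplaced haplotigs separately. Then map Hi-C reads and phase.
5. Emit both formats. Scaffold and annotate pseudohaplotypes, but call differences by aligning unzip-style haplotigs to the phased primary. Pseudohaplotypes fill missing haplotigs with primary sequence, which looks homozygous.
6. Repeat Merqury on both phases together. The missing heterozygous peak should barely grow. Check duplicated k-mers and BUSCO genes within each phase, and confirm gene absences with depth and breakpoint-spanning reads.

Evidence for the edit is limited, and retention does not prove correct position or phase. Skip it if your version loses little in step 4.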